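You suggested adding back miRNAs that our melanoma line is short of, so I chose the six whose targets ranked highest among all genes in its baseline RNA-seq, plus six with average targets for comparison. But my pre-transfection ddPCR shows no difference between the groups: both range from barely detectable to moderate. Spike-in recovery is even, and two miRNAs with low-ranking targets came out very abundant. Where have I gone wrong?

The problem is the selection step, and I should have specified that "short of" needs a direct miRNA measurement against a reference. Highly expressed targets don't show that a miRNA is missing. Within one sample, high and average targets both just mean no detected repression, so I'd expect your groups to look alike. Once a miRNA is too scarce to repress measurably, being scarcer probably changes little. High ranks may instead reflect the kinds of genes in the set, which tend to have long, GC-poor 3' UTRs.

Your ddPCR is probably right, given the even spike-in recovery. The two abundant miRNAs fit too, since very abundant miRNAs can leave a visible footprint, whereas absent and moderate ones look much alike.

I'd reselect using small RNA-seq of your line and normal melanocytes, ideally three replicates each. Choose miRNAs that are well expressed in melanocytes and at least fourfold lower in your line, summing seed families because an abundant relative can cover for a missing member. More cheaply, shortlist from public data and confirm by ddPCR. miR-211 is worth including, as it is often reduced in poorly pigmented, invasive lines.

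The quickest salvage is to run your existing twelve assays on melanocyte RNA and regroup them as depleted or unchanged. If you only need miRNAs with low starting levels, you can regroup today from the counts you have.

When you transfect, try 1 to 10 nM mimic against a matched negative control, and judge target repression by fold change at 24 to 48 hours, which cancels those baseline differences between genes.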